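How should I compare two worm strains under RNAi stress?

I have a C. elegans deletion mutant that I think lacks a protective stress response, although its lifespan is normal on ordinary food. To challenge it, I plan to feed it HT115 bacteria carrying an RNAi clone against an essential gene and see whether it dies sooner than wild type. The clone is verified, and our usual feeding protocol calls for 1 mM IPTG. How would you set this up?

Best answer: Find an induction level that only modestly harms wild type before you run the comparison. The usual 1 mM is meant to maximize knockdown. A protective pathway can probably buffer partial loss of an essential function but not severe loss, so full induction can kill both strains equally fast even if your idea is right.

1. Grow the clone and the empty vector control overnight in LB with 50 µg/mL ampicillin and 10 µg/mL tetracycline. Subculture with ampicillin alone.
2. Start with 0.25 mM IPTG, and pilot 0.1 and 1 mM beside it before making a large batch.
3. Keep bacterial density and induction time constant. Between 2 and 4 hours is conventional.
4. Begin with the same IPTG concentration in the plates as in the culture, since 1 mM plates could restore strong knockdown. The suggested doses are for liquid cultures, so you will need to calibrate the plates yourself.
5. Put worms on the bacteria at late L4 or as adults, because feeding from hatching can arrest larvae.
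6. Pick the dose that shortens wild-type mean lifespan by about 15–20%. This is the decisive step, as a loss near 40% can hide the difference. Repeat it for every new clone.
7. Run both strains on RNAi and on identically induced empty vector, ideally at two doses. Confirm similar knockdown by qRT-PCR.
8. Compare the treated strains by log-rank test, and compare their fractional losses, each calculated as 1 − (mean lifespan on RNAi / mean lifespan on empty vector).

If the strains die early and together, reduce induction before deciding that your gene has no role. If neither responds, increase it. The mutant may live only about a tenth less than wild type, so plan on roughly 100 or more worms per group. The evidence for 0.25 mM itself is thin, so let your pilot decide.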